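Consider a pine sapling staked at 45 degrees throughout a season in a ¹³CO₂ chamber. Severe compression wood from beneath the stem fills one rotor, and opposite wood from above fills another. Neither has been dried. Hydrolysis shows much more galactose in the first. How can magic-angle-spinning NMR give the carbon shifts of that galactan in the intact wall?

Narrow galactan lines require motion. Here the chains are relatively immobile and disordered, so mobility selection and INADEQUATE resolve them poorly.

Rigid chains do cross-polarise, and 30 ms of proton-driven spin diffusion (CP-PDSD) spreads magnetisation mostly within one residue. A slice at galactose C4 therefore contains that residue plus overlapping background. Identically measured opposite wood supplies mainly background. Hence:

galactose pattern ≈ compression slice − k × opposite slice

Evaluate this at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Choose k to cancel cellulose at 89 ppm, then assign peaks that stay put as k varies.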